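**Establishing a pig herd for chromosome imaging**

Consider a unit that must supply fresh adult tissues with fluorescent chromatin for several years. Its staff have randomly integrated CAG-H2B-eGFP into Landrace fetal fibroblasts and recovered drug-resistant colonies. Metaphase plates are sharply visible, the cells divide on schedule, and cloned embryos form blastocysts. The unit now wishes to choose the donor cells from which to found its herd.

The telling detail is a histone fusion under a very strong promoter in a pig that must reach adulthood. Normal cultures and newborns can be followed, at three to five months, by hind limb lameness, tremor and ataxia requiring euthanasia. Overexpression is probably responsible, but this is unproven and no safe threshold is known. A safe harbor cannot prevent harm from the protein itself. The donor cells should be remade as follows.

1. Cut the ACTB 3′ untranslated region with Cas9, sparing the coding sequence, stop codon and polyadenylation signal.
2. Supply a circular donor carrying an encephalomyocarditis virus IRES and porcine H2B-eGFP between homology arms of about 1 kb. Include no promoter, extra polyadenylation signal, drug marker or intact guide target.
3. Sort fluorescent cells after about four days and grow single-cell colonies.
4. Verify both junctions and a wild-type allele with primers outside the arms. Clone from uniformly labeled heterozygotes without favoring the brightest.

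Expect about half the CAG brightness, which suffices for conventional microscopy, and healthy, fertile pigs. Breed to wild types, and watch gait in founders and offspring well beyond five months before expanding.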